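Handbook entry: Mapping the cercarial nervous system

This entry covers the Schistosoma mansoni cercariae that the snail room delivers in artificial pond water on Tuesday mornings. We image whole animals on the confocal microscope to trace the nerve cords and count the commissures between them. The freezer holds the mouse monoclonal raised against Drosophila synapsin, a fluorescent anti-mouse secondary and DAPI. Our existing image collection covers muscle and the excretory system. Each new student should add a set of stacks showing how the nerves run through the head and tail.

A map made with a routine Proteinase K protocol could omit nerves that are really there. The tough tegument invites digestion, but the enzyme impairs synapsin staining, probably by destroying the epitope. **Use a long fixation and detergent, with no protease.**

1. Mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, giving 4%. Fix for 2 hours. The familiar 20–25 minutes is for other markers.
2. Rinse out the fixative with PBSTx (PBS with 0.3% Triton X-100). Let the animals settle, or spin for a few seconds.
3. Permeabilize for 20 minutes in 1% SDS in PBS, without Proteinase K. This admits antibody without cleaving its target. Room temperature is sensible because cold SDS precipitates.
4. Rinse in PBSTx, then block for about 2 hours in PBSTx with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20 to limit background.
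5. Apply primary overnight at 4 °C. Wash for over 2 hours to remove unbound antibody, then apply secondary at 1:400–1:500 overnight at 4 °C.
6. Wash, add DAPI and mount. Confirm success by finding the cephalic neuropil ringed by nuclei, the head cords and commissures, and two tail cords.
7. If nerves are faint, try amplification, since digestion risks removing the remaining signal. Substitute a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50.

Bright flame cells in a tubulin stain do not prove that neural epitopes survived. Five minutes in 2 µg/mL Proteinase K often erases neural tubulin labeling while sparing those cilia.

The evidence is qualitative, and the separate contributions of fixation and SDS are unknown. With any other synapsin antibody, first compare digested and undigested aliquots, structure by structure.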